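Environmental RNA is used to infer whether plankton photosynthesise or eat. The call can reverse when transcripts are assigned with a different reference database, probably because each captures different genes. No amount of read resampling uncovers this.

Lifespan curves are used to divide a drug's benefit into slower aging and reduced initial mortality. A highly significant division can fail in another cohort, although longer survival recurs. Both analyses draw their confidence from inside one setup.

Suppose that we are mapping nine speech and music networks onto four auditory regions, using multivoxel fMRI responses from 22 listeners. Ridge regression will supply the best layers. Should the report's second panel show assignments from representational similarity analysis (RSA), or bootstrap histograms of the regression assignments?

Histograms would stay inside our own setup, with regression as the fixed database or cohort. Because regression can drop features that count against a layer in RSA, sharp peaks would exaggerate how well the layers are known. Here it is the metric that must vary: even layers that replicate across listeners can shift with it. Show RSA, as follows.

1. Find each region's best layer under both metrics, and scale depth from 0 to 1.
2. Compare the correlation between metrics with each metric's correlation between listener halves. A much lower value between metrics signals dependence on the method.
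3. Plot primary against non-primary depth in both panels, with one point per network.
4. Label disputed layers by metric, and headline only shared results, such as a regional ordering.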